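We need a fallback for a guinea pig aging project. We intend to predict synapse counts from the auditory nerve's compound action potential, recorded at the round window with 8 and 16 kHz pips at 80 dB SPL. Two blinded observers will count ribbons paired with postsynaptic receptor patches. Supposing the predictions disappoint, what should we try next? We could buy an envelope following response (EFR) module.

Most people would first question the histology, but blinded counts of paired markers already guard against observer bias and orphan ribbons.

I would look at how hard you are driving the preparation. An input large enough to bypass a weak stage in a pathway may also disguise losses at the next stage. The instrument then gets blamed for what its setting did.

Your tones largely bypass outer hair cell amplification, and might also disguise synapse loss, perhaps by drawing on fibers far from the place you count. If the new module then did better, you could wrongly conclude that you had needed it.

Your potential corresponds to wave 1 of the brainstem response. In mice with broad loss and varying hair cell function, that wave predicts synapses better at 60 dB SPL than at 80, performing about as well as the best EFR. Growth slopes bring no such gain. I can't promise this in guinea pigs, so collect 60 and 70 alongside 80 now, before the cochleae are harvested. Increase averaging for weak ears, fit each level on its own, and test on held-out animals. If the pattern carries over, the lower levels should give smaller errors with the equipment you already own.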